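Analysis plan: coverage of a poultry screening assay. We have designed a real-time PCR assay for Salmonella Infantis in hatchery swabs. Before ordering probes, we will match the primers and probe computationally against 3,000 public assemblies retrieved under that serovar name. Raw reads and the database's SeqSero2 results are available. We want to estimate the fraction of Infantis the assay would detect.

We will first verify the denominator. Database calls may not reproduce even with the same software, and a few percent of genomes belonging to one relative could supply most apparent assay misses. That proportion is poorly established across serovars, so we will measure it here.

1. Every isolate will receive local SeqSero2, read-based bettercallsal and assembly-based SISTR calls. SISTR's three calls will be recorded separately.
2. Pairwise agreement will be matching calls divided by isolates compared. Conflicts will be grouped by serovar and antigen, with partial formulas counted apart. Isolates with several bettercallsal serovars and SISTR warnings will be withheld as probable mixtures.
3. Disputed groups will join undisputed isolates and references for each alternative in fliC or fljB trees for H antigens, or rfb trees for O antigens. We will separately cluster cgMLST profiles and pangenome content.
4. A group will leave the denominator when local calls, tree and clustering all reject Infantis. SISTR's cgMLST label cannot overrule this, because the nearest reference may carry different antigens.

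Predicted coverage will be matched genomes divided by retained genomes, reported with and without groups questioned only by genome similarity. Obtainable representatives will be checked with antisera.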